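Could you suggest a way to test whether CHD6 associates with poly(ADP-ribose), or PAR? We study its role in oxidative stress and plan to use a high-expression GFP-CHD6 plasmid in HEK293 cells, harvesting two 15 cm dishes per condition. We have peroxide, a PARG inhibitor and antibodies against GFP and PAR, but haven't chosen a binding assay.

Decide first where the ligand will come from. When a protein regulates the response that produces its partner, overexpressing it can remove that partner before any binding assay begins. Your cells would be a poor source of PAR, and co-immunoprecipitation would lean toward a false negative.

Excess CHD6 strongly suppresses peroxide-induced PAR, and a PARG inhibitor cannot save polymer that never formed. Confirm this by blotting total PAR against GFP-only cells, then provide it yourself.

Skip the peroxide and lyse with protease, PARP and PARG inhibitors. Coat streptavidin-agarose with 50 µL of 10 µM biotin-PAR, quench with 80 µM biotin, and wash. Rotate 5 µL of beads with 2 mg of extract for two hours at 4°C, wash, and blot for GFP. Include biotin-only beads and GFP alone, and trust a negative only if GFP-CHD4 is captured.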